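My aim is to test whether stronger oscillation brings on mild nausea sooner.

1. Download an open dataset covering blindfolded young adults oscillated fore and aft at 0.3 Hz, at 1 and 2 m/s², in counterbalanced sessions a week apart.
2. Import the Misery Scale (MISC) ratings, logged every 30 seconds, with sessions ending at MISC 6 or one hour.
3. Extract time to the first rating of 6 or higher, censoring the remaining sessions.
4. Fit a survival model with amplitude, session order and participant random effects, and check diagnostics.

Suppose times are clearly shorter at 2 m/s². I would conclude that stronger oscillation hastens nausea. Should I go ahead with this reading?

First we should check that the endpoint matches the symptom in the question. On the Misery Scale, ratings from 2 to 5 describe symptoms such as dizziness, warmth and stomach awareness without nausea, while 6 marks slight nausea. Time to the first rating of 6 or higher is therefore the onset we want, and it does not require equal spacing between scale steps.

Could the stopping rule bias things? It would if we averaged ratings over time, because the sickest participants would disappear from later averages. Here, reaching 6 is the event itself, so we have recorded it before the session ends. Those who last the hour are censored at a fixed time, which survival analysis handles properly. Earlier withdrawal through discomfort would be more awkward, but the stated protocol gives us no reason to assume it occurred.

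Ratings every 30 seconds blur onset slightly, but that applies equally to both amplitudes and is unlikely to create a clear difference over many minutes. Habituation could delay nausea on the second visit, yet the week's gap, counterbalancing and order term address it. Participant random effects account for some people being consistently more susceptible.

We should also ask whether anything besides strength changes. Frequency and direction are fixed, and blindfolding removes visual cues. Displacement and velocity rise with acceleration at a fixed frequency, but all are part of what stronger oscillation means here, so the claim does not require us to separate them.

None of these risks looks likely to overturn the result, so go ahead as planned. With clearly shorter times and satisfactory diagnostics, we can be fairly confident that raising fore-and-aft oscillation from 1 to 2 m/s² at 0.3 Hz brings on mild nausea sooner in blindfolded young adults.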